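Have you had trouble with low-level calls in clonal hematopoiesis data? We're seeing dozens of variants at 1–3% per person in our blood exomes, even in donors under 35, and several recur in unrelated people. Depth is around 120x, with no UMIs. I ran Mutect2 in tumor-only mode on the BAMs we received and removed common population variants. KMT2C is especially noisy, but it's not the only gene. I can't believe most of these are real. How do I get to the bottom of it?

You're right to doubt them. At 120x, 1–3% means only one to four reads, and dozens of detectable clones in a young donor is implausible. I'd check these causes in order:

- Mismapped paralogs are likeliest for KMT2C, which has pericentromeric partial copies. Look for low mapping quality and several mismatches shared by the same reads. Check the BAM headers, realign to GRCh38 with decoys if needed, and mask stubborn segmental duplications. If you realign, remap all reads to the whole genome, since extracting just your genes inherits the provider's read placement. Try a few samples first to see whether it helps.
- Library errors probably explain much of the rest. Look for oxidative G>T changes, orientation bias and homopolymer indels. Confirm duplicates are marked, then run LearnReadOrientationModel and FilterMutectCalls.
- Contamination is worth checking with CalculateContamination, especially if your removed common SNPs also sat at 1–3%.

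The quickest way to separate them is to view 20 recurrent calls in IGV and plot call counts by age and batch. Real clones become more common with age.

Then build a panel of normals from 40 or more young donors sequenced and aligned alike, exempting known hotspots such as DNMT3A R882 and JAK2 V617F, which really do recur. Restrict to established driver variants with at least five supporting reads, including both strands.

That will mostly leave clones above about 4–5%. If you need the 1–3% range, use a targeted UMI panel at 1,000x or more consensus depth, as filtering can't supply the missing reads.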